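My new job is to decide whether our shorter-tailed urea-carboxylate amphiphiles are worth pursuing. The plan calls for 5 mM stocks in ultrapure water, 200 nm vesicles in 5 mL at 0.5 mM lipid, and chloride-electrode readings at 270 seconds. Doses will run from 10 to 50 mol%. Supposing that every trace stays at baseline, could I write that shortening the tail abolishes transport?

My first thought is underdosing, but going up to 50 mol% is already generous. What never varies is the liquid in which these self-assembling molecules wait before meeting a membrane. Solvent can change how such molecules associate, so I might blame structure for a failure of delivery.

Mine would all start in pure water. Their relatives can look dead from water at the electrode while moving chloride from DMSO, so I risk closing a useful series. I can't assume that, since other labs' findings are mixed, and some relatives work comparably from 95:5 water/ethanol and DMSO in a pH-gradient assay. Nobody knows why the outcomes differ.

I'll therefore screen from 5 mM stocks in neat DMSO, adding 50 µL directly for 10 mol% and increasing the volume as far as matched blanks allow. I'll repeat representatives from water and water/ethanol with the same dose and vesicles. Any aqueous negative gets a DMSO run before I reject it, and my table will list stock solvent and concentration.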